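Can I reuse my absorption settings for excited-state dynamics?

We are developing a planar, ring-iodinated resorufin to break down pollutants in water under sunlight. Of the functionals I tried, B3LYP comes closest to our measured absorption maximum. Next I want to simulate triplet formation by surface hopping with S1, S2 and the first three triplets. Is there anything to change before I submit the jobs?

Choose your functional by where it puts the iodine lone-pair (nπ*) and C–I σ* states, and extend the dynamics to include them. Request ADC(2) roots until they appear, compare by orbital character, and reject functionals that place them much lower. Try M06-2X and Tamm–Dancoff BHLYP.

Low ππ* states couple mutually by only a few cm⁻¹, but to nπ* states by hundreds. B3LYP can fit your band while underestimating these charge-transfer states by over 1 eV, inflating mixing, which goes as (SOC/gap)². This advice comes from limited BODIPY experience, so verify it against your reference.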